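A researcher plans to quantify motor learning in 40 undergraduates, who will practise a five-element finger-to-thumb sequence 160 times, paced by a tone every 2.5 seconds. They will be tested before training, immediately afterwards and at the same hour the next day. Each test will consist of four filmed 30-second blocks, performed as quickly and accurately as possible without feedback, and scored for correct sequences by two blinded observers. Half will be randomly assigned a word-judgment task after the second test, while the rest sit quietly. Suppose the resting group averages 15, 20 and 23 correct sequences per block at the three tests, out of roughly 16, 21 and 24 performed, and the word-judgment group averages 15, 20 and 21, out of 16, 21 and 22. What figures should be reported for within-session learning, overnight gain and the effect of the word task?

I am looking at a task developed on healthy young adults, and it relies on their being accurate enough for correct sequences to track skill, with room left to speed up. These undergraduates fit, and 24 five-element sequences in 30 seconds is a feasible four movements per second.

Could they be buying speed with mistakes? That would require errors to rise with output, but subtracting correct from performed sequences gives about one error per block at every test in both groups. Accuracy actually improves from about 94% to 95–96%, so I can dismiss that explanation.

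I also wonder whether fatigue depresses the immediate test, or whether the tests themselves provide practice. Either could contribute to the overnight increase, so I would not attribute it specifically to sleep. However, the training is gently paced, and both randomised groups have identical practice and scores before the word task, so neither readily explains their later difference.

I would report within-session learning as 5 correct sequences per block in both groups, from 15 to 20, or 33%. Overnight gain is 3 sequences after rest, or 15% of the post-training score, and 1 sequence after word judgments, or 5%. The word task therefore reduces overnight gain by 2 sequences per block, which is 10 percentage points or about two-thirds of the resting gain, with accuracy preserved. It leaves the within-session gain intact. The confidence interval for that difference would come from the individual change scores.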